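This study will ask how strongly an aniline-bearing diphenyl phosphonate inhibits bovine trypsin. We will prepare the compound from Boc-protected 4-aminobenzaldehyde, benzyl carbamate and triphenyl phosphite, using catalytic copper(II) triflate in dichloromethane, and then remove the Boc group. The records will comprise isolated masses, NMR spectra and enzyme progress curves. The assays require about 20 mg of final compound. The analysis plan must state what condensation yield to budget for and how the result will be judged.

The material budget will assume a condensation yield of roughly 30–50%. Boc protection becomes a serious obstacle in this reaction, the Birum-Oleksyszyn condensation, with the doubly protected open-chain aldehydes that lead to lysine and ornithine analogues. The lysine precursor gives 5% or less, which is why 5-azidopentanal is used in its place. Our protected nitrogen belongs to an aniline, and Boc-protected anilines give workable amounts of diphenyl ester. Copper(II) triflate in dichloromethane is also the appropriate system for that ester.

We will calculate the isolated yield as moles of purified phosphonate divided by moles of limiting reagent, multiplied by 100. The starting quantity will be set from the lower end of the expected range, with the usual allowance for losses during deprotection and purification. Identity and purity will be assigned from the routine NMR spectra.

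A yield within that range will be recorded as normal performance for this class of side chain. We will condense the Boc-protected aldehyde as proposed, deprotect the product and take it into the trypsin assays.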